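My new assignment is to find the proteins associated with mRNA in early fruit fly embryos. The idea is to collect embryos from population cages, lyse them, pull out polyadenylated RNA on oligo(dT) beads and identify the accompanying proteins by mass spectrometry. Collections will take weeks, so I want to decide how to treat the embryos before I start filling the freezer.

Proteins reach the eluate by staying attached to RNA through harsh washes. In HEK293T phase separation, formaldehyde recovers much more than UV, but embryos and beads need their own test.

I'll split permeabilized embryos between 0.1% formaldehyde (10 minutes, room temperature, then 125 mM glycine for 5 minutes), 254 nm UV (400 mJ/cm²) and nothing, capturing each with and without RNase pretreatment. If formaldehyde gives the strongest known-binder band, RNase abolishes it, and H3 and actin stay out, I'll adopt it and test key hits for direct contact with UV. Otherwise I'll use UV if clean and sufficient, or adjust conditions.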